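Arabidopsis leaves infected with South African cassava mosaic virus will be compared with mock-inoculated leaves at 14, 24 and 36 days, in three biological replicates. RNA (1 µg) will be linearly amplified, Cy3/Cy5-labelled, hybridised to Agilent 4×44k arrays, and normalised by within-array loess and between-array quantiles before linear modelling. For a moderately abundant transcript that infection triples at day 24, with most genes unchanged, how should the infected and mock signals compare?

Each probe will be read as the log2 ratio of infected to mock signal at the same time point, so that ordinary leaf ageing is shared by both groups. Amplification efficiency differs between transcripts, but a given transcript is amplified similarly in both samples, and that factor largely cancels in the ratio. A moderately abundant transcript should also sit well above background and below scanner saturation.

Normalisation could erase a real response if infection shifted a large share of transcripts in the same direction. With most genes unchanged, however, the loess curve is set by that stable majority and removes intensity-dependent dye bias while leaving an individual induced gene standing out. Quantile normalisation will likewise have little effect on its ratio. The linear model will then estimate the day 24 contrast across the three replicates, with significance depending on their scatter.

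The infected signal at day 24 should therefore be about three times the mock signal, a log2 ratio near +1.6 or slightly less with normal array compression, while most genes stay near zero.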